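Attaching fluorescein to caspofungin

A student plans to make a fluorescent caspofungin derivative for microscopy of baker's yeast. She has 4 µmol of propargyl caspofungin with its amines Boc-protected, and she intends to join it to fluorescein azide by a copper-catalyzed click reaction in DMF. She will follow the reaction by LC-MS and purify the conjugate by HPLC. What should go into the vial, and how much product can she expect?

The most important choice is to include 2,2′-bipyridine from the outset. It is tempting to think that copper and ascorbate will suffice once the amines are masked, but the protected alkyne can still give no triazole. With bipyridine, the same coupling can deliver an isolated yield of roughly three quarters, or about 3 µmol from 4 µmol.

Begin by dissolving the alkyne in DMF with 8 µmol of fluorescein azide, which is two equivalents. Aim for a final volume of 500 µL, so that the alkyne is at 8 mM.

Next, transfer a twentieth of the solution to a small vial. Results for this reaction differ from one laboratory to another, and this portion will let you check the effect on your own batch.

To the main portion, add 0.2 equivalents of copper(I) iodide, 0.2 of bipyridine and 0.4 of sodium ascorbate. For its 3.8 µmol of alkyne, these come to 0.76, 0.76 and 1.52 µmol. The loadings are sensible estimates and have not been optimized. Give the small vial the same proportions of copper and ascorbate, with plain solvent in place of the ligand.

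Keep both vials at one temperature. The need for heat is unsettled, so allow either four hours at room temperature or two hours at 60°C.

Then analyze both by LC-MS. Look for the loss of alkyne and the appearance of the triazole, whose molecular mass is the sum of those of the alkyne and the azide. More product in the main vial supports using the ligand, although it does not reveal why the ligand helps. The protected peptide might tie up copper, or bipyridine might simply make a weak catalyst more soluble, stable and active.

When conversion is good, purify the main reaction by HPLC. If it outperforms the small vial, write bipyridine into the procedure for every later batch.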